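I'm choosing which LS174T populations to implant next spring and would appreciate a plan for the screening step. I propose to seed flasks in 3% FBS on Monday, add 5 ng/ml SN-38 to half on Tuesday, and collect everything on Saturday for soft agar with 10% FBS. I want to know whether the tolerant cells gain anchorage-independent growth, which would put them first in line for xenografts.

Set up one more untreated flask on Monday, in 10% FBS. Your current controls will spend five days at 3%, and the word from the bench, still unconfirmed, is that this makes LS174T grow poorly even in serum-rich agar. Coming from 10%, the line forms colonies without any drug. Your survivors could therefore beat their control while gaining nothing new.

On Saturday, detach all flasks by one procedure and put 5,000 live cells into each well of a 96-well plate. Look for dependable colonies from the 10% flask by days 10 to 20. The untreated 3% flasks still tell you what SN-38 does in low serum.

Why would the earlier serum matter? The cause is unknown. Low serum might suppress unattached growth, lower viability, or make cells more fragile at harvest.

You can decide without knowing which. If both controls perform about equally, use your planned comparison. If the 3% cells trail, repeat with both controls plus SN-38 in 10% FBS, and prioritize survivors for gained growth only if that arm exceeds the untreated 10% cells.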